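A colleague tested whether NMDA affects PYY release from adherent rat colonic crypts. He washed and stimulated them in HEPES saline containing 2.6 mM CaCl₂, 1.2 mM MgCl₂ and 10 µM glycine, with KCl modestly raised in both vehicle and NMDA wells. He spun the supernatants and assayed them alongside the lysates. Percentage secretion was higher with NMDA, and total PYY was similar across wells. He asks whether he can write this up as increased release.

Report it as increased release, using the ordinary calculation. For each well, take 100 × supernatant / (supernatant + lysate), using hormone amounts, and compare NMDA with vehicle within each independent preparation.

An apparent increase deserves suspicion when primary crypts have been put in Mg²⁺-free buffer to unblock NMDA receptors. Limited experience suggests that they can then detach quickly, which shrinks the lysate and raises the percentage artificially. His saline contained 1.2 mM MgCl₂ during both washing and stimulation, so that cause is absent. The steady total PYY agrees with this reading. He has no need for a magnesium titration or a change of buffer, and the customary glance at attachment in each run is enough.

His controls are also appropriate. Raised KCl can ease the channel block but stimulates secretion itself, and he matched it in the vehicle wells. The write-up should state both the Mg²⁺ and KCl concentrations. To attribute the effect specifically to NMDA receptors, he should next test an antagonist alone and with NMDA plus glycine.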